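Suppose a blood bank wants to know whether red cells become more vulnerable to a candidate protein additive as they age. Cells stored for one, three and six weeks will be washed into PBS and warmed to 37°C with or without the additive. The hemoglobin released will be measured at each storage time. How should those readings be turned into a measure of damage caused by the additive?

Start from the report that fresh human red cells lyse in PBS alone in a microplate assay, by implication less with bovine serum albumin (BSA). Stored cells need their own check.

Let B be release in PBS, S any background release the additive prevents, and D the release it causes. The additive well reads T = B − S + D, so T − B = D − S. Matching PBS therefore shows only that D equals S. If S changes during storage, the trend is distorted too.

A BSA well reads C = B − A, where A is the release albumin prevents. Thus T − C = D + A − S, which equals D only when A equals S. Nothing in those two baselines establishes that equality.

At every storage time, then, run PBS and equimolar BSA, with time-zero and full-lysis wells. If the baselines agree near time zero, subtract either. If BSA is lower, test a second inert protein in triplicate. Agreement supports using T − C. With disagreement, plot both differences, and accept borderline damage only if it rises with dose or falls specifically with a mutant or inhibitor.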